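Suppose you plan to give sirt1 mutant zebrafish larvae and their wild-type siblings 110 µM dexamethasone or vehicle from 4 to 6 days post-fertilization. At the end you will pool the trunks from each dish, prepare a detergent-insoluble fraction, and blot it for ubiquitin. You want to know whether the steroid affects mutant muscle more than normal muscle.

Question 1. When does collecting larvae straight from this treatment fall short?

Answer. It falls short when you want to compare susceptibility to fiber detachment. Phalloidin-stained fibers look intact after two days of the drug, so there may be nothing to count. A closing hour at 39 °C, with vehicle and unheated controls, is a workable way to bring out detachment.

Question 2. Does that difficulty apply to this experiment?

Answer. No, because the measurement is insoluble ubiquitinated protein, which rises with dexamethasone alone. The blot does not depend on any fiber coming loose. Heating would add a protein stress of its own and confound the response you want to measure.

Question 3. How should you collect and compare the samples?

Answer. Keep every dish at 28.5 °C until harvest, process all groups alike, and load equivalent amounts of starting material. Use replicate pools to estimate the change from vehicle to drug within each genotype, then compare those changes. Harvest directly on day 6, without heating.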